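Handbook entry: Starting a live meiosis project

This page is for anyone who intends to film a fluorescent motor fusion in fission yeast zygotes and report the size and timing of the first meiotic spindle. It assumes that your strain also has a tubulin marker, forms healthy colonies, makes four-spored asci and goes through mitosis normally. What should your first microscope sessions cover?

1. **Prepare a partner strain with the motor untagged.** Healthy cultures can hide meiotic faults. Fission yeast with Pkl1-3×GFP passes growth, spore and mitotic checks, yet has a prolonged meiosis I metaphase with a short spindle. Test each new fusion, since its effects can't be predicted from that one.
2. **Film about 20 zygotes of each in your intended medium, with the same tubulin marker.** This leaves the tag as the only difference. Stacks every minute for 180–240 minutes at 25°C work with mCherry-Atb2.
3. **Compare length and duration within assembly, the metaphase plateau and anaphase.** This matters most, because one phase can be distorted while another is sound.
4. **Count collapses and microtubule protrusions, also in nearby mitotic cells.** Those cells separate medium effects from meiotic ones. Score about 100 per strain if a one-in-ten fault matters, as 20 can miss it.
5. **Act on the outcome.** If both strains look abnormal, examine the medium, the marker and whether meiosis normally looks that way. If only the tagged one does, test another tag or keep to matching phases. If neither does, begin the project.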